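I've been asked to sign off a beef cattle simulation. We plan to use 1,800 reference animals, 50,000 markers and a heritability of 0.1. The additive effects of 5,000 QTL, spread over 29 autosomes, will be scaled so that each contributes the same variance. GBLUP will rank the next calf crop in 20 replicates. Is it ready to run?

The small, noisy training set makes me pause, since I know that a model weighting every input alike can be overtaken in such conditions. A tuned random forest can beat GBLUP on an additive trait with about 50 QTL, especially with this many records and this heritability. But its advantage probably comes from finding a few predictors that carry much of the signal, so there have to be some to find.

Here every locus supplies one five-thousandth of the summed QTL variance, and none stands out. Forest accuracy drops as QTL multiply, while GBLUP's holds nearly steady, and for polygenic traits GBLUP comes out ahead. Scarce records don't create large loci.

I'll approve the plan as written. We'll fit GBLUP in each replicate, correlate the calves' predictions with their true breeding values, and report the mean and its standard error.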